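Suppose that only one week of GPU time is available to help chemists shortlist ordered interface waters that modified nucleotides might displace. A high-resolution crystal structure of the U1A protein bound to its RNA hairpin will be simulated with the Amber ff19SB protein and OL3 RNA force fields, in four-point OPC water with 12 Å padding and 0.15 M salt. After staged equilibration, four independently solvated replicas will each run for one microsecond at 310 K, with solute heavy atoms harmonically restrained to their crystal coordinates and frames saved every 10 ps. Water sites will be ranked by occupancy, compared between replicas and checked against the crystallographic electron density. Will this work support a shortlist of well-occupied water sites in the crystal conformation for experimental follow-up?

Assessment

Restraining the heavy atoms keeps the interface from breathing, which will sharpen water sites relative to a freely moving complex. That would matter for binding free energies or residence times in solution. You are asking which sites are well occupied in the crystal conformation, however, so the restraints hold the very geometry you want, and they stop RNA force-field drift from spoiling the comparison with the density.

They could also slow exchange in enclosed pockets, leaving a site full or empty because of how it started. Most interface waters exchange within picoseconds to nanoseconds, so a microsecond gives many independent visits, and 100,000 frames per replica are ample for counting them. For slower pockets, independent solvation gives you a chance to see disagreement, and the electron density provides a separate test if all four happen to start alike. Your design already covers that.

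The crystal does differ from the simulation in having lattice neighbours, mother liquor and probably a much lower temperature. Those mostly affect exposed, weakly held waters, so some crystallographic peaks may fade at 310 K. Waters held by several hydrogen bonds between protein and RNA depend mainly on their immediate partners, which you preserve. Agreement with the density is not wholly independent, since the solute coordinates came from it, but that is appropriate for locating waters around those same coordinates.

As for time, a complex this small with 12 Å padding should come to roughly fifty thousand particles, including OPC's extra sites. Four microseconds in seven days requires about 570 ns per day in total. That is plausible on one fast current GPU and comfortable on several, and most occupancies should settle long before each run ends.

I am fairly confident that this will give your chemists a sound shortlist of well-occupied sites in the crystal conformation, with their experiments deciding which are profitable to displace. Run it as you have described.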